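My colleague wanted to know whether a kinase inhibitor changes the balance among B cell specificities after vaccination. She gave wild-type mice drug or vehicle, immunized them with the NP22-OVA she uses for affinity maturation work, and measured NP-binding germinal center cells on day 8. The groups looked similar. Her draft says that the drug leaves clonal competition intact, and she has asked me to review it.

The conclusion is premature. Such dense hapten gives NP binders an overwhelming avidity advantage, leaving almost no competitors for the drug to suppress. She should reduce loading to roughly 3 and 9 NP per OVA, confirming in untreated mice that both specificities appear and that the leader switches. She should then stain with NP and OVA probes and compare treatments on each animal's ratio of usual leader to runner-up. Sharper dominance would favor OVA with the lighter conjugate and NP with the heavier. Applying this to drugs is an extrapolation, so that reversal matters.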